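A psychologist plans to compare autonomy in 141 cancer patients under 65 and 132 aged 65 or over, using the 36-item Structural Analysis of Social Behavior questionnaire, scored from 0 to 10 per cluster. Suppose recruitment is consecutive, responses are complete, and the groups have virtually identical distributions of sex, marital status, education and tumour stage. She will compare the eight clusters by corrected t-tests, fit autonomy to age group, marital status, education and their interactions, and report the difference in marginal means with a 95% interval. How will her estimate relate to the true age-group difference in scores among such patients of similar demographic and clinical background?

The score responds to how patients describe themselves on the autonomy items, so the question is what besides age group could shift those answers. Sex and tumour stage are natural candidates, and both are missing from her model. To confound the comparison, though, they must differ between the age groups as well as affect the score. Here their distributions are virtually identical. Even if advanced disease lowered autonomy by two full points, an imbalance of two percentage points would move the difference by only 0.04. Omitting them may cost a little precision, but it will not appreciably create or hide an effect.

The interactions make the weighting of marginal means worth a thought. Equal weighting of every marital status and education combination can give rare combinations too much influence. That would shift the target materially only if the age difference varied strongly across those combinations, and nothing here suggests it does. Weighting both groups to their shared observed distribution keeps the estimate tied to these patients.

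Older patients might also interpret the items differently or belong to a generation that describes itself differently. That could matter for a claim that ageing changes underlying autonomy, but your question concerns scores, and any such effect is part of the true score difference. If there were no difference, she would see an estimate scattered around zero, with an interval including zero about 95% of the time.

Her estimate should therefore be essentially unbiased for the age-group difference among comparable patients, and close to the raw difference in means. With 141 and 132 patients, the standard error is roughly 0.12 standard deviations, giving a 95% interval of about ±0.24 standard deviations, or roughly ±0.4 to 0.5 points if the standard deviation is 1.5 to 2. She can report it as planned.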